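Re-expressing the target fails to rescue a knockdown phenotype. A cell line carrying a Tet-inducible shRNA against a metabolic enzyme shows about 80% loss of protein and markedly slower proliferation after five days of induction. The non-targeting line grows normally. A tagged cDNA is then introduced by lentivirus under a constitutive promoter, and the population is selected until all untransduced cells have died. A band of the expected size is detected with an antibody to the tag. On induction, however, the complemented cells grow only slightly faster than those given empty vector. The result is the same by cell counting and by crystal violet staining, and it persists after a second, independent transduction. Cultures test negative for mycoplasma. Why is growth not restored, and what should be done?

The likeliest explanation is that the hairpin also silences the cDNA. Nothing described makes the construct resistant, and a tag band in uninduced cells says nothing about its level after induction. Check where the hairpin binds, then blot cells grown with and without doxycycline for five days, using antibodies against both the tag and the enzyme. If the tagged band falls, introduce five or six silent changes across the target site, covering the center and the region that pairs with the seed. Alternatively, use a hairpin against the 3' UTR with a cDNA lacking that region.

If the band persists, the protein may be inactive or too scarce. An N-terminal tag can block mitochondrial import, a C-terminal tag can mask peroxisomal targeting, and either can disrupt oligomerization. Sequence the insert, confirm the isoform, and check localization and enzyme activity. An untagged, resistant cDNA is the safest replacement. Aim for roughly endogenous levels, since excess enzyme can also slow growth, which would show in uninduced cells. Stain for the tag as well, because drug selection does not guarantee expression in every cell. If it is patchy, link the marker through an IRES or sort on a linked fluorescent reporter.

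If enzyme activity is restored and growth is still poor, an off-target effect becomes the best explanation. The non-targeting line cannot exclude this because its seed is different. Test two independent hairpins with comparable knockdown, or a C911 control, which keeps the seed but loses on-target cleavage. Slow growth with that control implicates off-target silencing, and CRISPRi is then a good fallback.

For the next attempt, compare empty vector, resistant wild type and a resistant, catalytically dead mutant, each with and without doxycycline, and confirm that endogenous knockdown holds. If cells can take up the enzyme's product or a downstream metabolite, try adding it while the cloning is under way. Rescue would give evidence within a week that the phenotype is on target.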